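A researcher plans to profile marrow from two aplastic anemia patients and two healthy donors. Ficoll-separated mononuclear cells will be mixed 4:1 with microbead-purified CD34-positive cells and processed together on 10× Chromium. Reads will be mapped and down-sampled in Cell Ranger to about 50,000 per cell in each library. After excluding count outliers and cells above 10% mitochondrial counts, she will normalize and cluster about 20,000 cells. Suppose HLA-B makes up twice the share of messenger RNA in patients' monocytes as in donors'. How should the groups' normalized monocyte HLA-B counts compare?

The usual normalization divides each gene's count by the cell's total and multiplies by a fixed number, so it measures share of the captured messenger RNA. It grew up on material such as blood mononuclear cells, and reading it as expression per cell assumes that the cells being compared hold similar amounts of RNA. Aplastic marrow monocytes might not, but your premise is already stated as a share. A difference in total RNA would affect a claim about molecules per cell and leave this ratio intact.

The method also relies on intact cells with little background RNA. Hypocellular marrow can yield proportionally more debris, and HLA-B is widely expressed, so ambient transcripts could contribute. They would need to supply a sizeable fraction of the monocytes' counts to obscure a twofold difference, whereas contamination is typically a few percent and monocytes express HLA-B abundantly themselves. Adding CD34-positive cells changes the proportions of cell types, but it should barely affect a comparison made within monocytes. Down-sampling likewise preserves expected shares.

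HLA-B is unusually polymorphic, so different alleles can map with different efficiency, and with two people per group that need not average out. It could shift the observed ratio somewhat, but erasing the difference would require losing about half the reads specifically in the patients, which is unlikely.

You should expect the patients' monocytes to have about twice the normalized HLA-B counts of the donors' on the linear scale. For example, shares of 0.6% and 0.3% become 60 and 30 counts per 10,000. After log transformation, that appears as a difference of about 0.7 in natural-log units, or a log2 fold change near 1, so the plotted log values will not themselves double. Use the normalized counts from before any batch integration or scaling for this comparison.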